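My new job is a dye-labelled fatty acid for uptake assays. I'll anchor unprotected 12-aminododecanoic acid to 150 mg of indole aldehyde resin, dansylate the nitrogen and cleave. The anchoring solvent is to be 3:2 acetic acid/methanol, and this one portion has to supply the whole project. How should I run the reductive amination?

The first stage is reversible and releases water, so something must remove it while sparing both reactants. A scavenger that works by forming covalent bonds may not stop at water.

In acid I'd instinctively reach for trimethyl orthoformate, but it could divert my amine or acetalize the aldehyde. Nobody has established that mechanism. Still, what little is known puts its loading at about a third of that with sieves, which would cost me most of my probe.

So I'll use 3 Å sieves, acid or not, and a full 5 g of beads. They go with the resin into 5 mL of dry methanol, followed by 20 equivalents of amino acid dissolved in 7.5 mL of acetic acid. After 18 hours of shaking at 37 °C, I'll decant the resin and rinse stragglers from the sieves with the same supernatant. Then I'll add 30 equivalents of NaBH3CN in 2.5 mL of dry methanol and stir for 18 hours, vented in the hood, sending the liquids to cyanide waste.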